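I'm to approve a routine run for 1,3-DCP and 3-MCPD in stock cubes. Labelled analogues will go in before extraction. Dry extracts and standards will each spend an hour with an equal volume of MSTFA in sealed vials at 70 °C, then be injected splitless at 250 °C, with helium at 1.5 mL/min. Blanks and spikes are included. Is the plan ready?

Uneven extraction recovery would be most people's concern, but the labelled analogues go in early enough to correct for it.

I do pause at a volatile reagent meeting such a fierce setting, because forcing a reaction can lower its yield. When MSTFA and extract first meet in the liner, the reagent, boiling near 130 °C, probably departs before the job is done. An inlet around 100 °C can then give larger peaks. The evidence across labs is mixed, so I'd test that for any co-injection method.

But that loss matters only if there is still chemistry to be done in the inlet. An hour at 70 °C completes the silylation in the vial. These samples arrive as finished derivatives, and surplus MSTFA can leave as quickly as it likes.

The plan is ready. I'll keep the inlet at 250 °C and run standards, blanks, spikes and samples as written.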